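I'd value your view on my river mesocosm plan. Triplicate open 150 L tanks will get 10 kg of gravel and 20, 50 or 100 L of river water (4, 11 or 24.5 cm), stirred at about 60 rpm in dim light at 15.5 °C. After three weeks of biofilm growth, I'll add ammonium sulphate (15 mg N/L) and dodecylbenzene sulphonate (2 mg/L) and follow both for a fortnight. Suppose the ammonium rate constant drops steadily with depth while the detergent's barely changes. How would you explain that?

I'd read that as ammonium being oxidised mainly on the gravel, while the detergent is degraded mainly by microbes suspended in the water.

Nitrifiers grow slowly and tend to live attached to surfaces. Every tank has the same bed, so adding water gives about the same nitrifying capacity more ammonium to process. The rate constant should follow bed area divided by volume, falling roughly fivefold from 20 to 100 L if the bed does all the work. Detergent degraders are faster-growing heterotrophs that can multiply in the water. If they dominate removal, each extra litre brings its own degraders, and the constant barely changes.

I do wonder about oxygen, since nitrifying 15 mg N/L takes nearly 70 mg/L and saturated water at 15.5 °C holds only about 10. Could the deep tanks run short and mimic a depth effect? The comparison that matters is demand against supply per unit area. Your deepest tank needs about 7 g of oxygen over roughly 0.4 m², or around 1.2 g/m² per day if it all nitrifies within the fortnight. The detergent adds less than a tenth of that. A stirred surface with a transfer velocity of very roughly 1 m per day could meet that demand while sitting only 1–2 mg/L below saturation. Even a peak demand a few times higher should leave it well above the 2 mg/L or so where nitrification slows sharply. Also, bed area and air-water surface are about the same in every tank, so deeper water mainly prolongs the demand without intensifying it. Oxygen shortage is an unlikely explanation for a steady trend in these shallow, stirred tanks.

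To put numbers on the split, plot each rate constant against bed area over volume. The slope reflects the bed's contribution and the intercept the water's, so ammonium should rise steeply from a small intercept while the detergent stays nearly flat.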